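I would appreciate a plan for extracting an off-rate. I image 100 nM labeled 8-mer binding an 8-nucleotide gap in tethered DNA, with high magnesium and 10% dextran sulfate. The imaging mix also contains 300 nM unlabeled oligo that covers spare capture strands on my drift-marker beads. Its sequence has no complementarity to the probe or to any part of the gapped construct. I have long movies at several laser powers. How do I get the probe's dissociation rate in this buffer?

Use the standard dwell analysis. An unlabeled oligo becomes a concern when it can pair with the probe's gap, because a few hundred nanomolar may then cut visits short without a designed toehold. Yours pairs only with strands on the beads, so it has no way to compete for that gap.

First, correct drift and extract binding events at the DNA sites, leaving out the beads. Fit the durations, allowing for your shortest detectable event and for visits truncated by the movie's end. If one exponential suffices, the apparent off-rate is 1/τ. If you need two, report both components and their population-weighted mean, τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Next, plot 1/τ against laser power and extrapolate to zero to remove photobleaching. Report the intercept with the temperature and buffer composition.

There is no reason to run matched and mismatched titrations. Even for complementary oligos, labs disagree about the shortening. You can check your system with one movie omitting the bead oligo, which should give the same dwell.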